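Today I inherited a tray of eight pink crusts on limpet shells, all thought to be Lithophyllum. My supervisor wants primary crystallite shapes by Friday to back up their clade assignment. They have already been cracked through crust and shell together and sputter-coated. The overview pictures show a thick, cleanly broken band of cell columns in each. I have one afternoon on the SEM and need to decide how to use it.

I should spend the afternoon on the hypothallus, right against the shell. Those inviting columns are perithallus, where the crystallites often look like shapeless grains, and I could end up calling a rhomboidal specimen granular. The surface cells usually have the same drawback.

What if the base has crumbled? Then I will hunt for an overgrown conceptacle and use the cells lying across its roof by the pore canal. Failing that, I can try epithallial and meristem side walls, but grains alone there will mean "undetermined."

Once in position, I want the outermost wall between two filaments, with its plates facing me, since their edges resemble rods. I am looking for crowded, thin rhomboids of around 0.3–0.4 µm in several cells. The lumen coating does not count. I will note radial secondary rods separately, because the combination supports Lithophylloideae, and label each score by tissue so I compare like with like.

Few specimens underpin this approach, and other groups' experience is mixed. I will borrow a sequenced Lithophyllum and check the contrast myself first.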